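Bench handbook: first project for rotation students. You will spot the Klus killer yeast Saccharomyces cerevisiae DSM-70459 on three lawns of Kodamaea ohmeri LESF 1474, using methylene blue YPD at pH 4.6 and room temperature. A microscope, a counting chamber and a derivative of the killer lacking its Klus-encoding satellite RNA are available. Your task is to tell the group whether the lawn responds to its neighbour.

1. Score clearing and blue staining on day five to detect inhibition or death.
2. Keep incubating, because this pair forms a late white halo enriched in elongated cells without either sign or detectable killing.
3. Score rings separately every two days, initially for two weeks, as the necessary wait isn't pinned down.
4. Count elongated and normal cells in ring and distant lawn to distinguish shape change from heavy growth.
5. Plate equal cell numbers from both, since appearance cannot establish survival.
6. Spot the derivative beside its parent. It gives no halo, so report the response as satellite-dependent.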